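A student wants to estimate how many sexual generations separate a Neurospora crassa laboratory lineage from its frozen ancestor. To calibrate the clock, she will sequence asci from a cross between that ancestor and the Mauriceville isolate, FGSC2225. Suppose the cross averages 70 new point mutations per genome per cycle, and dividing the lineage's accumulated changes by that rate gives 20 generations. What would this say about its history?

**1. Does 70 describe the laboratory lineage?**

No. Mauriceville's genome undergoes very little repeat-induced point mutation (RIP), even with a proficient mate. If it gains its usual 5 or so mutations, the ancestor's genome gains about 135.

**2. How does that affect the date?**

A halved rate doubles the inferred time. Under the same clock assumptions, the answer is nearer 10 generations.

**3. How should she calibrate?**

She should assign mutations to parental genomes, confirm clustered C-to-T or G-to-A changes in the ancestor's repeats, and use the ancestor's own rate, unhalved.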